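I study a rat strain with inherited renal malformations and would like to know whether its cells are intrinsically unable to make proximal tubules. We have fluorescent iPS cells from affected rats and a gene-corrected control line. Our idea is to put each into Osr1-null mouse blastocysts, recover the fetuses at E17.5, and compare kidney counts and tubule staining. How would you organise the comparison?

Your E17.5 endpoint falls after the useful embryos are likely to have died. Rat cells need to make up roughly 30–40% of the tail before they rescue mouse kidneys, and embryos at that level reportedly survive no later than E14.5. Both lines could therefore appear defective.

Recover the embryos at E13.5, noting viability, host genotype and kidney count. Run dissociated tails through a cytometer, then plot kidney count against labelled percentage for each line and genotype. The threshold is thinly supported and may differ for your cells, so bracket it using the lowest value with kidneys and the highest without among corrected-line nulls. Compare the lines at similar chimerism, reporting rescued nulls over live null chimeras on each side of that bracket. If the affected line never contributes enough, you cannot blame missing kidneys on a renal defect.

Ask the tubule question in a dish. Keep rudiments on filters in DMEM with 10% serum for five to seven days, then stain with LTL alongside WT1 and PAX2, checking that the tubules carry the donor label.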